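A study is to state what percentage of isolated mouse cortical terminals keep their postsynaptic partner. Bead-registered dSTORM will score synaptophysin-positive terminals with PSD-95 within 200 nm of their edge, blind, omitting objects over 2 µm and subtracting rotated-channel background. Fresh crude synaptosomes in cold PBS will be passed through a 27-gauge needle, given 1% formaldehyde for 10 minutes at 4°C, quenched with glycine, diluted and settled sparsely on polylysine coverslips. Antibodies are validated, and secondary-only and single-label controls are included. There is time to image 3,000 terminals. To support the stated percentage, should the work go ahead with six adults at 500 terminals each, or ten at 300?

A terminal leaves homogenization with or without its postsynaptic partner. It then shares a crude suspension with other terminals, membranes and detached postsynaptic fragments. Could it acquire a partner there?

Synaptosomes tend to aggregate in salt solutions such as PBS. The needle may break up clumps, but it cannot ensure single particles or stop them rejoining. Formaldehyde then arrives before dilution, so accidental contacts can become permanent. Sparse settling afterwards will not separate them.

Would imaging reject such pairs? A bare terminal stuck to a PSD-95 fragment can measure well under 2 µm and meet the 200 nm rule. Rotating one channel estimates coincidence between independently placed objects, whereas these arrived together, so they survive the subtraction. Bead registration, blinding and antibody controls deal with misalignment, scorer bias and false staining, but here both signals are real and adjacent. The percentage risks being inflated by an unknown amount in every animal.

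Sampling is the easier matter. With a true value near 50% and an illustrative between-mouse standard deviation of five points, ten mice give a standard error of about 1.8 points, against 2.2 for six. That favours ten, but aggregation could outweigh the gain many times over.

Can acquired partners be recognized? Two portions of cortex could be prepared with different, nontransferable covalent tags and mixed before pelleting and resuspension in PBS, then processed as planned. A terminal bearing one tag with a postsynaptic partner bearing the other must have paired in the tube. In an equal mixture, such pairs represent about half of the accidental ones formed after mixing.

Run that mixing pilot before committing the cohort. If mixed pairs above rotated background are negligible beside the roughly two-point sampling error, keep the protocol. If they are appreciable, keep the material in salt-poor buffered sucrose and dilute before fixation, proceeding once those pairs have become negligible. Then image ten adults at 300 terminals each.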